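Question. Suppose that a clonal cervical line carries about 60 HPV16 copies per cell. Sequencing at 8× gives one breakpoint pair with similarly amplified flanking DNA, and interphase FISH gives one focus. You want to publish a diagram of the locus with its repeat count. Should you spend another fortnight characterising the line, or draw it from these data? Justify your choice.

Model answer. The diagram would credit a whole-cell total to the only structure detected. A search for boundaries favours structures with many of them, so others can be overlooked however much they hold.

Here, alternating virus-host repeats multiply their junctions, whereas a virus-only tandem array has just two, which is probably why shallow sequencing can miss it. Its copies would be drawn into the mapped array, lengthening it, though probably only modestly given the similar flanking amplification.

Take the fortnight. One breakpoint pair, one focus and matching amplification do not establish one array. Probe a single-cutter Southern blot for virus: alternating repeats give junction bands, and head-to-tail repeats give 7.9 kb. Include a non-cutter digest to detect episomes. Multiply the junction bands' share of the signal by 60, and compare this with the highest alternating repeat counts from two-colour fiber-FISH, classifying about a hundred virus-positive fibers, including those without flanking signal.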